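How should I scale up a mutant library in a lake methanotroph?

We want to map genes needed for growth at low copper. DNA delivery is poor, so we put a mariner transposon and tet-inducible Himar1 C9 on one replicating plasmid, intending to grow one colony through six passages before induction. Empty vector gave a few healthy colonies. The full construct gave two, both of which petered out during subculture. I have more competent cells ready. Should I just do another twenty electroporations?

Best answer: Change the enzyme first. You need the most active transposase your host can carry for all six passages, and C9 appears to fail that test.

Inducible promoters leak. Early excision can destroy the plasmid, and early insertion can disrupt essential genes. Losing a fraction p per generation leaves a relative yield of (1 − p)^g after g generations, so a hypothetical 10% loss leaves about 4% after 30 generations. New colonies would face the same attrition.

1. Rebuild with Himar1 E137K, restoring glutamine at position 131. In E. coli it has roughly 20 times wild-type activity, against 50 for C9. You can make up the difference by inducing more cells. Keep Q131R-only and wild-type enzymes as weaker fallbacks.
2. Keep the tet promoter and add translational control, such as a theophylline riboswitch. Favour low background over high induced expression.
3. Grow transformants under selection beside empty vector for at least six passages. Include transposon-only and transposase-only plasmids. If only the complete construct declines, lower enzyme activity or translation again.
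4. Test each inducer alone and both together. The riboswitch may simply dampen translation, with theophylline adding little.
5. Expand, induce, and sequence induced and uninduced samples. Count unique transposon-chromosome junctions, since retained plasmid can supply most reads. Compare independent transformants to help distinguish hotspots from clones that arose before induction.
6. Pool independent inductions until unique sites plateau at adequate sequencing depth.

The support for E137K under dual control comes from Chlamydia, where it survives passage and still makes insertions. Even there, saturation is unproven and premature transposition is only the inferred cause of C9 failure. Hosts differ, so let step 3 decide for your methanotroph.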